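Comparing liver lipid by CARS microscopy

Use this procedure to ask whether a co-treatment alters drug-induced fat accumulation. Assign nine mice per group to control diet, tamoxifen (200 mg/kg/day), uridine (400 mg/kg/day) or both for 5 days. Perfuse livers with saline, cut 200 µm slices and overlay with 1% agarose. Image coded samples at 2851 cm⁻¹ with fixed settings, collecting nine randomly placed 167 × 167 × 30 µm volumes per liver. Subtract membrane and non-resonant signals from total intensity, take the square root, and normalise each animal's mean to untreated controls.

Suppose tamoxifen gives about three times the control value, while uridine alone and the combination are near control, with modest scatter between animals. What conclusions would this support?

Your comparison depends on small optical samples representing each liver. Nine volumes total only about 7.5 nL, and fat varies across the lobule. However, they cover many hundreds of hepatocytes at random positions, so patchiness should mainly add scatter, which is modest across your nine mice per group.

I also considered whether background cancels on normalisation. It needn't do so exactly, because resonant and non-resonant CARS signals interfere, and fatty tissue scatters light differently. Taking the square root only approximately restores proportionality to concentration, and subtraction errors matter most in lean controls. That could shift the fold change, but lipid droplets are very bright at 2851 cm⁻¹. Creating a threefold difference, roughly ninefold before the square root, and then erasing it only with co-treatment would take an implausibly large, group-specific error under fixed settings. Extra scattering in fatty livers would, if anything, understate the rise.

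You can conclude that tamoxifen causes liver lipid accumulation over these five days and that uridine largely prevents it, with little effect alone. Report the threefold figure as a relative CARS lipid level, since absolute triglyceride content would need a biochemical assay. The result doesn't establish the mechanism or reversal of existing steatosis.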